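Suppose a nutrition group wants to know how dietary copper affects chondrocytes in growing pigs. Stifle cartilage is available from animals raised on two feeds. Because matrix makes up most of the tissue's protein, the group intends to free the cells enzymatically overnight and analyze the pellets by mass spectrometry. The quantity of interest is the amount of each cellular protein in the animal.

Let a protein start at abundance P₀. During isolation, a living cell makes it at rate s and degrades it with rate constant k. Treating both as constant gives dP/dt = s − kP, so

P(t) = P₀e^(−kt) + (s/k)(1 − e^(−kt)).

The first term carries the pig's history and fades, while the second reflects conditions in the flask and grows. Blocking translation removes the second term but leaves the decay. Shortening digestion helps only partly, since a protein with a one-hour half-life still loses three quarters of its starting amount in two hours.

Keeping P near P₀ therefore requires suppressing both s and k before digestion begins. Fixation does this, provided nobody needs live cells. Heavy crosslinking may obstruct digestion and extraction, so the dose must be small.

Accordingly, treat fresh fragments with 0.1% paraformaldehyde for 2 hours at 4°C, wash in PBS, and then apply pronase and collagenase. Cells remain recoverable, with around 7,000 proteins measurable.

The result is approximate, because added proteases can still clip surface proteins. For pigs, verify on split samples that early fixation gives less stress-induced HMOX1 than fixation after digestion.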